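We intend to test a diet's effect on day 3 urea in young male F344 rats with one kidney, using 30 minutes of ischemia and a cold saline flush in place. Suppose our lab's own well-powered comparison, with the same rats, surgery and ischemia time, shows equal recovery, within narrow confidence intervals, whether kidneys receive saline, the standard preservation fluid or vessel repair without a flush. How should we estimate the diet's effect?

A hasty verdict would reject saline and needlessly change a validated protocol. The concern is real elsewhere: with 30 minutes of ischemia, a cold saline flush causes worse, longer injury than clamping alone, with the vessel surgery possibly contributing. Histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C is therefore the usual default. But results differ between labs, so check what your own comparison says.

Assume that the contributions add, and write mean urea on the ordinary diet as B + F. Here B covers ischemia and vessel surgery, and F is the extra effect of the saline flush. The test diet gives B + F + D.

Unflushed rats with the same surgery measure B alone. In your setup saline matches them, so F is close to zero. It also matches the preservation fluid, so switching offers no appreciable gain. The narrow intervals exclude an important hidden penalty, and the matching conditions make that check applicable here.

Keep the saline flush, randomize the diets, and estimate D as the difference in mean urea with its confidence interval.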